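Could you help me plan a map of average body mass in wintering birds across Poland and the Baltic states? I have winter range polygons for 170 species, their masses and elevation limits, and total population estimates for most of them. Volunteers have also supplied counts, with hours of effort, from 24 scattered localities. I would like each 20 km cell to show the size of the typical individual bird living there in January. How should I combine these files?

Give every species present the same weight: sum the log masses in each cell and divide by the number of species. Population divided by range area sounds closer to your target, but usually matches ground counts no better, and often worse. Local abundance can be almost unrelated to mass, so omitting it adds little bias, whereas crude densities can let the wrong species dominate.

The evidence is mostly North American, so check at your localities. Regress mapped values on count-weighted means, inspect R² and slope, and adopt population weights only if they validate better.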